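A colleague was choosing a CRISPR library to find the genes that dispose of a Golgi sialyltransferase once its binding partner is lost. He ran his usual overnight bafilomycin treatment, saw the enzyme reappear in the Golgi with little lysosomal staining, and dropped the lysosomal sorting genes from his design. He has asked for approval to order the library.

Hold the order, because it may omit the very genes he wants. Lengthy bafilomycin exposure can apparently trap an enzyme in the Golgi, concealing its usual destination. He should first purify lysosomes from control and partner-deficient cells without bafilomycin, both untreated and after 24 hours of E64d, leupeptin and pepstatin A. He should blot for the enzyme and for fragments that staining can overlook, normalizing to LAMP1. The inhibitors can expose delivery that digestion would otherwise erase. Enrichment in the mutant argues for restoring those genes, while a negative result cannot justify dropping them.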